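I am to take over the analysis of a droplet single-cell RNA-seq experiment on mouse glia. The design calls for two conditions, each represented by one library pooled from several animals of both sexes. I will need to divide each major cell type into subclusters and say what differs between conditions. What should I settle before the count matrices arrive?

The main thing to settle is which genes get to shape the PCA. My habitual mitochondrial, ribosomal, sex and dissociation lists leave in Cmss1 and Cdk8. Those two can be elevated across glial types in a single library, enough to show at a twofold cutoff and warp the subclusters. I can't rely on ambient correction to remove that. It doesn't affect every library, but leaving them out is so cheap that I'll do it from the outset.

First, I'll put my normal lists in `exclude` and match the symbols to the annotation. For a transgenic line, I'll add the overexpressed gene and its pseudogenes.

Second, within each cell type, I'll run `SCTransform` or `FindVariableFeatures`, followed by these lines before PCA:

```r
exclude <- c(exclude, "Cmss1", "Cdk8", "Gm42418", "Malat1")
VariableFeatures(cells) <- setdiff(VariableFeatures(cells), exclude)
```

The last two entries are noncoding RNAs that can bring in variation I don't want. Every count is preserved. I regard this as a practical list, without any demonstrated advantage over other lists.

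Third, I'll cluster and see whether cells still sort by library. If so, I'll search for genes displaced in the same direction in every major cell type, with an absolute log2 fold change above 1 as my starting threshold. My first attempt will be to exclude the scattered hits with nothing in common. A coordinated set, such as an interferon response, stays because it may be real biology.

Fourth, since the pools are mixed, I'll assign sex using Xist and Y-linked counts. A small cluster with stress markers, drawn from one sex in one library, can be removed, and I'll record that in the methods. Throwing out every cell of ambiguous sex could cost about a third of them, though they tend to be of low quality.

Finally, the conditions here also differ in their animals and preparation. Cmss1 and Cdk8 will stay in the counts and out of the variable features, and I will report neither as a condition effect without replicate libraries.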